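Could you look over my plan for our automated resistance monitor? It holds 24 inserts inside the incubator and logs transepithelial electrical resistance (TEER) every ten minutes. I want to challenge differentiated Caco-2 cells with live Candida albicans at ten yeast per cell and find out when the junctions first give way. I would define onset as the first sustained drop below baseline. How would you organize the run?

That definition would date the damage hours too late and count injured monolayers as healthy in the meantime. Live yeast raise Caco-2 TEER for about six hours, and at your dose the junctions open during that rise. An automated monitor records the same misleading quantity as handheld electrodes, so the timing has to come from other measurements.

1. Use the monitor to qualify the monolayers before inoculation, when TEER is a sound guide.

2. Assign replicate inserts to no yeast, your intended dose, a low dose, and harmless Saccharomyces cerevisiae. These show whether damage depends on dose and species. Grow matching inserts in ordinary plates for sampling and harvesting.

3. Add Lucifer Yellow at 1 mg/mL to the apical side of the flux inserts when the yeast go in. Read basal fluorescence, F, immediately and then hourly for at least seven hours, at 425 nm excitation and 540 nm emission.

4. Calculate 100 × (treated F(t) − F(0)) / (control F(t) − F(0)), using the yeast-free inserts as the control. Results reliably above 100 show extra leakage. Expect that only at around seven hours, and treat earlier negatives as inconclusive, because flux lags behind the injury.

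5. Fix inserts at about two hours and stain ZO-1, looking for gaps along the cell borders. Prepare membrane extracts at two, four and six hours and blot for ZO-1 and occludin. For a question about onset, this step matters most.

6. Run a cell-death assay in parallel, since dying cells also let dye across.

7. Report two times. Give the first sample with ZO-1 gaps or reduced membrane junction proteins as the time by which damage had begun, and the first reliable increase in flux as the time leakage became detectable.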